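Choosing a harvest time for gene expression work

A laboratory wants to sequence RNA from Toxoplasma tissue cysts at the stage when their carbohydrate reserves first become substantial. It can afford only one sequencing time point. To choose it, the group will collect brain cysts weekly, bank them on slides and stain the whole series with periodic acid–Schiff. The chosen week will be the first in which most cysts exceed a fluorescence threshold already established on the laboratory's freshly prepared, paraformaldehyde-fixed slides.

Fix each week's slides in 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes, and bank them under PBS at 4 °C.

Cold methanol may seem the safer way to preserve a glucan, since glycogen can escape into water. Amylopectin, however, forms insoluble granules, and cysts fixed and kept in methanol at −20 °C fluoresce more weakly, for reasons that remain unknown. The time course keeps its general shape and so looks convincing. Yet a lowered curve may cross the threshold late or never, and the sequencing budget could be spent on the wrong week.

Stain and image the series exactly as when the threshold was established. Score about 30 randomly selected cysts per week, divide the number above threshold by the number scored, and select the earliest week exceeding one half.

The evidence for dimming is qualitative, so methanol values cannot simply be rescaled. Safe storage time in PBS is also undefined. Because the earliest harvest waits longest, compare briefly stored and long-stored slides from one preparation before committing to a date.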